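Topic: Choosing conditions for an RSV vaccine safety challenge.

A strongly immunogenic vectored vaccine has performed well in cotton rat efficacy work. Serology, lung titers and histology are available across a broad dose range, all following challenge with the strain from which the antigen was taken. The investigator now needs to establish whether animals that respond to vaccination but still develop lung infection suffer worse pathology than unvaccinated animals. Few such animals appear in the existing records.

The customary remedy is less vaccine and more of the same virus, but this mostly yields infected nonresponders and protected responders. Neither answers the question, and the heavier inoculum tends to inflame control lungs as well.

Keep the ordinary inoculum, take the challenge strain from the other subgroup, and vaccinate near the seroconversion threshold. Both changes are needed, because stronger vaccination protects across subgroups. For A2-based Ad26 prefusion F, start with 2×10⁵ to 6×10⁵ viral particles, give 10⁵ pfu of RSV B Wash 18537 after seven weeks, and harvest five days later.

These doses may not transfer to other products. Titrate yours in two- to threefold steps until roughly three animals in four seroconvert. Even then, expect only about half or fewer to be both seropositive and infected, and enlarge groups accordingly.

Evaluate those animals apart from seronegative and protected ones, against mock, previously infected and formalin-inactivated vaccine controls. The last must show significantly more alveolitis than the other two. Include some protective doses, since pathology can occur without culturable virus.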